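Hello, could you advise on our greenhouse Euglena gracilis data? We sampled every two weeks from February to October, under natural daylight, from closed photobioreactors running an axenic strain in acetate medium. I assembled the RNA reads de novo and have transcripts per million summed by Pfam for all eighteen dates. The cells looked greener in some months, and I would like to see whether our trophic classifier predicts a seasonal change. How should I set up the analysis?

Put each date's full Pfam profile through the model's normal preparation: confirm completeness, keep the selected features, zero any that are missing, and use the scaler fitted during training. Then classify and plot by date.

With mixed plankton, I would ask you to recover Euglena using two separate databases, since an incomplete reference can drop expressed genes and change the prediction. Your reactors are axenic, so you can keep the transcripts without any such sorting. One pass is enough, and you can describe the outcome as predicted trophic mode.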